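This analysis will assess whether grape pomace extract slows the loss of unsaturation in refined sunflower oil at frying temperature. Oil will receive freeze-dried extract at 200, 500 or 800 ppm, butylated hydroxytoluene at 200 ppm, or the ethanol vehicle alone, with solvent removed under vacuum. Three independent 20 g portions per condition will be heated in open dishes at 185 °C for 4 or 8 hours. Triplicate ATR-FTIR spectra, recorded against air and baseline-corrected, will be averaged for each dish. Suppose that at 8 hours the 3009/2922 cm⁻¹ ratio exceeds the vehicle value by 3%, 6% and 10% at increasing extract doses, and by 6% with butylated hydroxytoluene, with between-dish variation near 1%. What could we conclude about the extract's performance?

Your ratio compares cis alkene C–H stretching with methylene stretching, so a higher value means more cis unsaturation remains, provided nothing else separates treated oil from vehicle. The additives do have their own C–H bands in this region, which the vehicle cannot cancel. However, 800 ppm is only 0.08% of the sample, while the oil carries roughly three alkene hydrogens per fatty acid chain. Shifting the ratio by 10% would require the extract to absorb roughly a hundred times more strongly per gram than the oil at 3009 cm⁻¹, which is implausible. Ethanol exposure is matched, and variation in overall ATR intensity largely divides out.

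The comparison with butylated hydroxytoluene needs a little care because some of it will evaporate from open dishes at 185 °C. That loss is part of its practical performance under these conditions, so the comparison holds for the doses added, although it does not rank intrinsic antioxidant potency.

You could conclude that the extract slows the loss of cis unsaturation in a dose-dependent way over 8 hours at 185 °C. The 6% and 10% differences are well beyond the between-dish variation, and the 3% difference is modest but probably real. The extract at 500 ppm performs about as well as butylated hydroxytoluene at 200 ppm, does better at 800 ppm, and does less well at equal mass. These percentages describe differences in the final ratio, so expressing them as the fraction of loss prevented would also require the unheated oil's ratio.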